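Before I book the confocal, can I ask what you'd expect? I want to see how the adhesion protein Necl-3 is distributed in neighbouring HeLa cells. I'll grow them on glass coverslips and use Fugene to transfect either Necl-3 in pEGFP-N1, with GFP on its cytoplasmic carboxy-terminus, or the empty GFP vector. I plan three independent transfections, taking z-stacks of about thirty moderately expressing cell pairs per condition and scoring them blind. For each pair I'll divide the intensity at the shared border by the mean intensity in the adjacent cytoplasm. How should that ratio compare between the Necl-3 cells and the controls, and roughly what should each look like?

Necl-3 is a transmembrane adhesion protein whose extracellular domains can bind Necl-3 on a neighbouring cell, trapping it at the contact. Free GFP has no such anchor. Glass and Fugene are common to both conditions and should not create selective border enrichment, although transfection gives some pairs with only one expressing partner.

The tag deserves more attention. Carboxy-terminal GFP masks the PDZ-binding end of Necl-3 and may weaken scaffold attachment. To reverse the result, it would have to prevent surface delivery or extracellular binding, which is unlikely because the signal peptide and ectodomain remain intact. EGFP's weak dimerisation is also unlikely to dominate at moderate expression. If cells are fixed, formaldehyde without detergent preserves both membrane and soluble signal, whereas methanol can extract free GFP and distort the denominator.

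Geometry matters for interpretation. Any membrane protein can outshine adjacent cytoplasm, and two apposed labelled membranes give roughly twice the signal of one. This does not alter the predicted comparison, but claiming adhesive recruitment requires the border to exceed the sum of the two free edges, or to outperform a membrane-targeted GFP.

The ratio should be clearly higher with Necl-3, roughly two to several, against about one or slightly below for GFP alone. Pairs in which both cells express Necl-3 should show a bright line along the shared border, fainter free edges, dark nuclei and some perinuclear or vesicular signal. Controls should glow diffusely through cytoplasm and nucleus, with no border line. Pairs with one expressing cell should be scored separately.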